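Anything fastened to a molecule adds size, charge or stickiness, and can change its encounters with other molecules. That seems to connect today's reading.

First, I read about probes that are fixed by light to the RNAs they bind. Giving them a retrieval tag beforehand can bury the true target among irrelevant catches. The probable explanation is that the tag or linker has some affinity for RNA itself.

Then came kinesin, a motor that walks along microtubules. Towing a long DNA can lengthen its apparent runs, probably because it drifts away more slowly after letting go and reattaches before the camera notices. The mechanism is different, but again a supposedly passive addition affects the answer.

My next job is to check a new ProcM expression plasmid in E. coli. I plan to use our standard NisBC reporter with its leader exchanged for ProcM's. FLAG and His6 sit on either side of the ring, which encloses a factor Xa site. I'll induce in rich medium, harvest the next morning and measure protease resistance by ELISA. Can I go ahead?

Not with that reporter alone. Its tags are my retrieval group and my towed DNA, and ProcM will encounter them along with the ring residues. Both reading examples gain something spurious, whereas the known risk here is lost activity. I could throw away a good plasmid.

NisBC's acceptance of FLAG doesn't carry over: ProcM can leave such a reporter uncyclized despite the right leader and its famous promiscuity. FLAG's charge is probably responsible, though the evidence is narrow. The more neutral HA can restore ring formation, so I'll make that replacement, keep His6, and run both versions with and without the plasmid. If both stay at background, I'll check dehydration of a natural ProcM substrate before blaming the plasmid.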